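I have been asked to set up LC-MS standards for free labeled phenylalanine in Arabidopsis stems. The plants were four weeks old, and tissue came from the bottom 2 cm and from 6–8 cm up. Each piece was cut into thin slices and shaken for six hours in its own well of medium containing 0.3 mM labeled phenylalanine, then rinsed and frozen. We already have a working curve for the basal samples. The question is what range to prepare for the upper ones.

My first question is how the label reached each sample. When a stem stands in the feed, everything bound for the top passes through the lignifying base, which appears to capture and consume much of the phenylalanine. For that arrangement I would center the upper standards near one-twentieth of the basal value.

These pieces, though, were separated before feeding, and each had its own well. The upper slices met the same 0.3 mM solution as the basal slices, with no tissue upstream to deplete it. I have no reason to shift their standards down twentyfold, so I will start with the existing range.

I will prepare the usual dilution series, run one extract from each height, and confirm that both labeled and unlabeled peaks fall within the calibrated range. Younger and older tissue may differ in uptake and metabolism, and this routine check will show whether anything needs diluting. Then I can run the batch and report nmol/g fresh weight, with enrichment calculated as labeled/(labeled + unlabeled).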